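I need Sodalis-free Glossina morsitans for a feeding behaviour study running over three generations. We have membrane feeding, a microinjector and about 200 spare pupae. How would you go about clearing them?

I'd feed streptozotocin to the mothers and establish the line from their offspring. Avoid tetracycline and ampicillin, which compromise the Wigglesworthia needed for breeding.

Keep a third of your pupae as controls. Give the other adults 0.5 µg/ml, freshly dissolved in blood, three times weekly from emergence and throughout breeding, handling it as a carcinogen. Keep the dose low, since 2.5 µg/ml or more can atrophy the ovaries and stop deposition after the first larva, even with normal Wigglesworthia levels. Compare pupal output with controls through at least the second cycle. You won't need the microinjector.

Keep all pupae, including the first, by mother and larviposition order. After the offspring breed, test them by qPCR, keeping families without Sodalis but with Wigglesworthia. Treat again at the same dose if clearance is partial.

Allow one untreated generation before measuring behaviour, screen every generation, and use separate membranes and mates to prevent reinfection.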